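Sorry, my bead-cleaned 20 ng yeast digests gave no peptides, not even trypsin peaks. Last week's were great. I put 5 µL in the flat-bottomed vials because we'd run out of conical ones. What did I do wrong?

Most likely the needle never reached your sample. In a flat-bottomed vial, 5 µL forms a thin film or sits around the edge, while the needle stops above the base and draws air. Missing trypsin peaks fit that, since even a failed digest usually shows some. It's an easy thing to be caught by, and your peptides are probably still in the vials.

1. Keep the vials and look inside. If roughly 5 µL remains, little or nothing was injected. An empty-looking vial may simply have dried out, and is still worth rescuing.

2. Run a standard from a properly filled vial. If that is blank too, ask whoever runs the instrument to check the autosampler and spray before you use any more sample.

3. Borrow some conical vials or tapered inserts, or use a low-bind PCR or V-bottom plate that the autosampler is set up for. Avoid lowering the needle, as it can hit the bottom.

4. Add about 10 µL of 0.1% formic acid to one original vial, rinse it repeatedly over the whole base, and transfer everything. Spin briefly and check that there's no bubble in the tip.

5. Inject as much as your loop and method allow, leaving 1 to 2 µL so the needle stays submerged. If the volume is too large, concentrate it first. If peptides appear, rescue the rest the same way. Expect somewhat less signal than last week, because some of the 20 ng will have stuck to the vial, so be cautious about comparing quantities.

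If the standard is fine but the rescued sample is blank, the bead cleanup is the next suspect, as it can lose the trypsin peptides too. Check that binding was at 95% acetonitrile or above, the washes were acetonitrile and the elution was aqueous. Any saved binding supernatants can be dried and cleaned again. Before making new samples, test the cleanup with 20 ng of a known digest.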